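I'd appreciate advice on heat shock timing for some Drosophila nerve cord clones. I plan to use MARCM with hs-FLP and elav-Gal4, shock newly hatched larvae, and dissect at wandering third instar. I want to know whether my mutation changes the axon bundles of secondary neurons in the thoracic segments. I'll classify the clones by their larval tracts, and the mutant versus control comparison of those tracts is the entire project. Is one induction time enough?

Yes, your schedule suits the question. I would ask for two induction times if you were surveying embryonic lineages with Flybow. There, an early shock leaves six late-delaminating neuroblasts poorly represented, and a stage 11 group makes up the shortfall. Early neuroblasts' first-born cells are usually missed with both.

You are studying only secondary neurons, and you don't need to connect them to an embryonic neuroblast. Your neuroblasts have long since delaminated, and the neurons you care about will be born after they resume dividing in the larva. Unlabeled embryonic progeny cost you nothing.

Collect newly hatched larvae from mutant and matched control crosses, and give both your usual 37°C shock. Rear them under the same conditions, dissect at wandering third instar, and stain for the clone marker and a tract marker such as Neurotactin. Identify each neuroblast clone by its position and bundle trajectory. Score the bundles blind to genotype, comparing within the same lineage and segment. Go ahead with standard larval MARCM and your single induction time.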